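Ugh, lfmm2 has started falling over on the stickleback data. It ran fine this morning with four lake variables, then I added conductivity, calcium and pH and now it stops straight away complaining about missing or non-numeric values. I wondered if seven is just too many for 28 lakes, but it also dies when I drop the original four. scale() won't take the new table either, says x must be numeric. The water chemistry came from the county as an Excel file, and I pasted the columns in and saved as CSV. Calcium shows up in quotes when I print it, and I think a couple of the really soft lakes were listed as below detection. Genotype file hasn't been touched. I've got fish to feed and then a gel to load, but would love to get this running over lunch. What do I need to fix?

Those below-detection entries have almost certainly turned calcium into text. A single value like "<0.5" or "ND" does that to a whole column, which breaks both scale() and lfmm2. Having seven variables isn't causing this error.

With your data frame called env, show the offenders using `lapply(env, function(x) unique(x[is.na(suppressWarnings(as.numeric(as.character(x))))]))`. This also catches blanks, units and stray commas in the other columns.

In a copy of the CSV, replace the below-detection entries with half the county's detection limit, which is reasonable for a couple of lakes. If the limit isn't listed, use half the lowest measured value for today and ask them later. Don't just force the column with as.numeric(), because your softest lakes would become NA and lfmm2 would still refuse. If a value is truly missing, use the median provisionally or leave that variable out.

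Reload, keep only the seven predictors, and run `X <- scale(as.matrix(env)); stopifnot(all(is.finite(X)))`. If that passes, give X to lfmm2. Since you pasted the columns in, check that the lakes line up with the genotype order before starting, as a mismatch won't throw an error.

After the gel, look at cor(X). Calcium, conductivity and pH often track each other closely, so one of them, or their first principal component, may be enough.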